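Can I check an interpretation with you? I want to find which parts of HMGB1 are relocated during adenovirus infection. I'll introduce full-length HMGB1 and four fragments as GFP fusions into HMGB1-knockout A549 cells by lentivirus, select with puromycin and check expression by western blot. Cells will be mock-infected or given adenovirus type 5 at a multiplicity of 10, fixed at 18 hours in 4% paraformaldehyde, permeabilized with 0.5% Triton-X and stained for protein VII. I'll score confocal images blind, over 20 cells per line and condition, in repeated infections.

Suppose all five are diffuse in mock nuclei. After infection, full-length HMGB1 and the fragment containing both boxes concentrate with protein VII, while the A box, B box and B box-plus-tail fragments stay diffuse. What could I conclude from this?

You could conclude that the two boxes together are sufficient for HMGB1 to relocate to protein VII-containing sites during infection, and that the acidic tail is dispensable. Neither box alone gives detectable relocation, and adding the tail to the B box cannot substitute for the A box.

If GFP itself were being trapped in infected nuclei, all five fusions should concentrate there. Three carry the same tag through the same infection and fixation yet stay diffuse, so your panel already shows that the pattern depends on the attached HMGB1 sequence. The diffuse mock nuclei show that it also depends on infection. The knockout background removes competition or recruitment by endogenous HMGB1, and your western blots will establish that the diffuse fragments are expressed at the expected sizes.

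The simplest interpretation is that the linked boxes cooperate to hold HMGB1 in protein VII-rich regions. Imaging doesn't resolve which box contacts protein VII or DNA, but it does answer your mapping question: the A-plus-B region is the smallest tested part that relocates.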